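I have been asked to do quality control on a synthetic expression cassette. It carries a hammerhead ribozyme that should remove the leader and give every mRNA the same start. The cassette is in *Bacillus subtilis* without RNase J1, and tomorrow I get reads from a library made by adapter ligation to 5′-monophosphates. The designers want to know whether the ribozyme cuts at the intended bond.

Hammerheads leave a 5′-hydroxyl, so my library cannot capture the fresh end. In this background, hydroxyl ends from glmS and EndoA cleavage lose two nucleotides to an unknown activity, which leaves a ligatable monophosphate. If mine behaves likewise, I will see almost nothing at the intended first nucleotide and a peak at the third. Reading that literally would make me reject a working design.

For hammerheads this is only an inference. I will make another library from kinase-treated RNA and see whether the intended start appears before judging the cassette.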